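A volunteer's heart still races on facing a laboratory's interview panel for the second time. Yet the brooding that followed the first visit may be absent, possibly because the ordeal is now familiar. A challenge can thus visibly work on one measure while previous exposure has erased the response of interest.

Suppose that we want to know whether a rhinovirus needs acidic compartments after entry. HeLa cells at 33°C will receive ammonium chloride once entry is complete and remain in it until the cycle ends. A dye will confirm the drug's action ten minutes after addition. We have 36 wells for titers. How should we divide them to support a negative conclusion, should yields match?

Match the parts before dividing anything.

| Stress test | Infection |
|---|---|
| First visit | Newly added drug |
| Return visit | Growth after hours in drug |
| Racing heart | Dye response |
| Brooding | Effect on yield |

The dye cannot vouch for an effect hours later, so this design might understate sensitivity. The match is only one of pattern, and because exposure here is unbroken, the fresh challenge must come from separate wells started later.

In one other picornavirus, continuous treatment leaves yield normal, whereas first addition during exponential growth sharply lowers it. For rhinovirus that is a suspicion to test, but normal yield under one schedule cannot establish dispensability.

Measure your growth curve and choose six closely spaced starts, from just after entry to the plateau. Give each a treated well and a medium-change control, harvest together, and repeat on three days. Conclude negatively only if every start is ineffective and separate pH measurements confirm neutralization during each window.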